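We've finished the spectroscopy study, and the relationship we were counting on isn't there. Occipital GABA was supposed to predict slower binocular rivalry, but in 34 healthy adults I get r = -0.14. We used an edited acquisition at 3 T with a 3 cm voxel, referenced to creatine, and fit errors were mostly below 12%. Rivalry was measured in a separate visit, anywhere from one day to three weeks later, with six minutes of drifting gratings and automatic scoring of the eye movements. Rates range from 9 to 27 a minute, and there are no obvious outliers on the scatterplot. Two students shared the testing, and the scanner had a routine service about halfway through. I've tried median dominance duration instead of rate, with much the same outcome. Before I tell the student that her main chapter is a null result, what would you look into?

It may well be a null, but an inconclusive one. Your 95% interval runs from about -0.46 to +0.21, which includes a moderate effect in the predicted direction. I'd make one round of checks, agreed beforehand:

1. Check rivalry reliability, since six minutes on another day is a thin sample of a trait. Correlate alternate blocks, compare the two testers, and inspect ten traces for scoring errors. Retesting about 15 people would capture variation between days.
2. Review the spectra blind to rivalry rate. Fit error doesn't measure repeatability, so look at frequency drift, linewidth, subtraction artefacts and voxel placement, and realign the transients where needed.
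3. Account for tissue composition, and try water referencing if you have it, since grey matter fraction and creatine both affect the ratio. Standard editing also includes macromolecule signal.
4. Plot GABA against scan date. A routine service is unlikely to matter, but add a covariate if there's a step.

If nothing changes, stop trying outcome measures and report the estimate, interval and all checks. With reliabilities of 0.7 for each measure, a true correlation of 0.4 would appear as 0.28, needing about 100 people for 80% power.

Tell the student now and involve her. A careful estimate with a reliability analysis makes a defensible chapter.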